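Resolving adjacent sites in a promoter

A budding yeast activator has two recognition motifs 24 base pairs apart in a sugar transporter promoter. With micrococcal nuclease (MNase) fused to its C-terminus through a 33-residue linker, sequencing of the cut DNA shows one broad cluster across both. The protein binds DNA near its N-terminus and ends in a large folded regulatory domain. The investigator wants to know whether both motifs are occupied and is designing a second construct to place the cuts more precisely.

Keep the 33-residue linker, epitope included, and try MNase on the N-terminus. The nuclease reaches out from the tagged end, so the position of that end appears to matter more than linker length. Here the regulatory domain may hold it away from DNA, and a shorter tether could abolish cutting without ever sharpening it. Changing ends can alter the pattern, although it need not narrow it. The evidence covers few proteins, so test any short linker beside the long one, confirming calcium-dependent DNA smearing on a gel before building further strains.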